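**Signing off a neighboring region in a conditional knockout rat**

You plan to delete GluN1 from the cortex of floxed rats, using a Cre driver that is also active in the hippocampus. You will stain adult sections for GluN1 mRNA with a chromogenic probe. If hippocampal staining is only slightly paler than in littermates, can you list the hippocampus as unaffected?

Near-normal staining does not establish that individual neurons have working receptors. In adult CA1 of one mouse line, with one probe, it accompanies undetectable spontaneous NMDA currents in about half the pyramidal cells. The fraction in rats is unknown.

The recommended check, still unvalidated as a measure of deletion, is to patch neurons blind in several mutants and age-matched floxed littermates. Score slow, D-AP5-sensitive events in magnesium-free solution with AMPA receptors blocked. Confirm negatives with evoked currents before claiming receptor loss. If controls are positive and many mutant cells are negative, report that fraction and drop "unaffected."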